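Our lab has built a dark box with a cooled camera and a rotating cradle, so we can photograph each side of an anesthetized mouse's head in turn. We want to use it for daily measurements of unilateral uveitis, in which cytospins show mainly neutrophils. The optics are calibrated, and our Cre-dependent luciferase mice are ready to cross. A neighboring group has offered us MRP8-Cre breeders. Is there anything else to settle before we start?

Settle the driver first, and try LysM-Cre. Your camera, like a commercial imager, will collect light from the tissue around the eye. MRP8-Cre (S100A8-Cre) mice have luminous skin even when healthy, and a neutrophil-filled eye may look no different from its partner. Calibration cannot remove light that the animal emits.

Dilate the pupils, mask the ears and snout, and begin ten minutes after luciferin. Average three or four exposures per side, alternating sides so that changing substrate levels do not favor one eye. Keep the distance fixed, and record the fur on top of the head too. Subtract the healthy eye's flux from the inflamed eye's, then divide by that day's fur flux. This matters because background changes from day to day.

The driver preference is only lightly tested, so verify it on your rig. In mice with uveitis confirmed by optical coherence tomography, the index should beat baseline and sham values and parallel flow cytometry. Continue your cytospins, since LysM also reports monocytes and macrophages.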